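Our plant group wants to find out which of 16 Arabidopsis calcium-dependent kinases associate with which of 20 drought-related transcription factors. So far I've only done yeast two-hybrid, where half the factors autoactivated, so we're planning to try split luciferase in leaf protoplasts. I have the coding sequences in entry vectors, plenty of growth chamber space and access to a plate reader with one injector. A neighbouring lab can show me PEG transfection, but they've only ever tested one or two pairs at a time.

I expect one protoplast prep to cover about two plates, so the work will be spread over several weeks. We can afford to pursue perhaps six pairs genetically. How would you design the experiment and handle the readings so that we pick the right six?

I'd screen all 320 pairs in two independent preps, retest about 20, and choose six on reproducibility and specificity. Raw brightness largely reflects expression, so it makes a poor ranking.

Spend two weeks piloting a known interacting pair and a few of your own in 96-well format. Split firefly is a sensible default, with NanoBiT better if signal is weak. Tag the kinases at the C terminus, since many need N-terminal acylation for targeting. Start with 10,000 to 20,000 protoplasts and 5 to 10 µg of clean DNA per well, including a little GUS or fluorescent reporter plasmid, and read after about 16 hours. Inject substrate with a fixed delay before each read. Make enough midiprep DNA for the whole screen.

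Duplicate wells let you fit two kinases against all 20 factors on a plate, leaving 16 wells for controls. That means four preps per pass, or eight altogether. Every plate should carry the same positive pair, untransfected cells and each kinase with an unrelated nuclear protein. Regroup the kinases and shuffle positions for the second pass, so a good prep can't masquerade as a good kinase.

Drop failed transfections, normalize to the reporter and take logs. Then subtract each kinase's median within its plate, followed by each factor's median across kinases. This removes much of the effect of batches and abundant or sticky proteins, leaving pairs that are brighter than their partners predict. It assumes most pairs don't bind, so check uniformly bright rows and columns against unrelated controls before dismissing them.

Retest the best 20 in three fresh preps, with the factor's tag at either end, Westerns for expression, and with and without ABA or osmotic stress. Kinase-dead versions can help capture fleeting substrate contacts. Confirm about ten by co-IP or an in vitro kinase assay, then favour pairs coexpressed under drought with available mutants. Check close paralogues before committing, because redundant kinases may require double mutants.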